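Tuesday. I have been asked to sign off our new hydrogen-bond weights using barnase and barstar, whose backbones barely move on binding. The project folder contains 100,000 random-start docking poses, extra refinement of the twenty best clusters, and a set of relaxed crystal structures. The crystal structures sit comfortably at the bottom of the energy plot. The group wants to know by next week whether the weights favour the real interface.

A quick yes would confuse the best basin we visited with the best basin there is. We handed the native its funnel, while rivals had to land within about 3–4 Å of theirs. Those twenty polished clusters tell me nothing about places the search never went.

So I need new competitors, from low-resolution rigid-body replica exchange. I'll scan for three temperatures running from mostly bound to mostly unbound, with about 25% swap acceptance, and restrain the centres beyond their summed maximum radii plus 8 Å. Then I'll launch four random starts of five million steps, attempting swaps and saving every 1,000, with contact rewards capped at −10 in two.

I mustn't pick favourites by coarse score. Everything outside the hottest level with an interchain score of +10 or less gets refined, alongside 1,000 identical refinements of our monomers superimposed on the crystal.

I'll sign provisionally if replicas keep binding and unbinding, the runs fill the same funnels, and the native stays clearly lowest. A clearly deeper rival means failure. Anything else is inconclusive.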